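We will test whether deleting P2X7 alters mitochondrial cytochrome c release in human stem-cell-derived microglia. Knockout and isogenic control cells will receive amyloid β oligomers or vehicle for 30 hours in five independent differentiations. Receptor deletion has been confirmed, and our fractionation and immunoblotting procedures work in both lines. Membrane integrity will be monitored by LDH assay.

The primary outcome will be percentage mitochondrial loss, L = 100 × (1 − m_oligomer/m_vehicle), using each line's own vehicle cultures. Here m is mitochondrial cytochrome c divided by COX IV, whose stability under treatment we will verify. We will report L(control) − L(knockout) in percentage points, with a 95% confidence interval across differentiations.

Cytosolic signal will be descriptive only. Microglia appear to load released cytochrome c into microvesicles in a P2X7-dependent manner, so greater export by control cells could mask or invert the genotype effect. The cytosolic share of cellular cytochrome c is also biased by export.

Because support for this mechanism is narrow, we will measure it in every group irrespective of LDH. Medium will be spun at 800 × g for 10 minutes at 4°C, with recovered cells returned to the harvest, and then at 10,000 × g for 30 minutes. Vesicle lysates will receive a fixed loading standard and be probed for cytochrome c and mitochondrial contamination.

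Should cytosolic and vesicular gains fail to match mitochondrial loss at equal cell equivalents, we will assay the residual medium and interpret L as net depletion.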